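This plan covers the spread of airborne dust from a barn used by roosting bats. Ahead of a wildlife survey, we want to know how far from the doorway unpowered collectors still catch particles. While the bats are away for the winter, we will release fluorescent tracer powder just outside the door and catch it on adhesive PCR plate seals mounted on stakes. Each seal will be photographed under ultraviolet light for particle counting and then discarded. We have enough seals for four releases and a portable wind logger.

The adhesive seals will be used as proposed. They cause trouble when their catch is extracted for vertebrate DNA and amplified, because they tend to generate off-target PCR bands. Here the measurement is a photograph, so that problem cannot arise. The adhesive helps by keeping particles where they land until they are counted.

1. We will photograph unused seals and seals lightly dusted with tracer to confirm that particles stand out from the background. Camera settings and the counting threshold will then be fixed.
2. Stakes will stand at 2, 5, 10, 20 and 40 m along three lines fanning out from the door. All seals will have the same exposed area, height and orientation.
3. Before each release, a separate set of seals will be exposed for one hour to measure naturally fluorescent dust.
4. On each of four dry days, we will release the same mass of powder and expose fresh seals for one hour, logging wind speed and direction throughout.
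5. Seals will be retrieved from the farthest stake inward and boxed individually, by someone who has not handled the powder.
6. For each seal, net deposition will be the particle count minus the background count at that stake, divided by the exposed area. Seals too crowded to count will be flagged and treated as lower bounds.
7. We will plot deposition against distance for each line and release, treating releases as the replicates. The main result will be the greatest distance at which counts consistently exceed background, reported alongside the wind conditions.

The findings will describe this powder in this weather. Particles shed by animals may travel differently, so the distances will serve as a rough guide to collector placement and will not be presented as a detection range for bats.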